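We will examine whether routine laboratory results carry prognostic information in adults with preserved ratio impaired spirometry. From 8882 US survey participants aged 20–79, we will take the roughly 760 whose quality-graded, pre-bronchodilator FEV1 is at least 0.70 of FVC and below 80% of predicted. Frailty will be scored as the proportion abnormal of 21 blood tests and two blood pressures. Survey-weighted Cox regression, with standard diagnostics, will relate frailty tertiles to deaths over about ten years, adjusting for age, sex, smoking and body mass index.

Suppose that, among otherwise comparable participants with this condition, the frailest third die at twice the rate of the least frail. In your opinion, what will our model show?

Your score responds to anything that pushes blood tests or pressures out of range, including kidney disease, diabetes, inflammation and anaemia. Those illnesses also predict death, but that is how a deficit index is meant to work, and it doesn't undermine a prognostic claim. Age and smoking could produce a gradient even if the score added nothing, but you adjust for both. With no independent information in the score, the hazard ratio should be near one, and leftover confounding by those factors is unlikely to manufacture a doubling.

Pre-bronchodilator spirometry will admit some people with reversible obstruction or borderline lung function. To hide the association, they would need to form a large share of the sample and have a much weaker relation between frailty and death. Quality grading limits poor efforts, and there is little reason for abnormal laboratory results to lose their meaning in these people.

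Precision depends on deaths. Assuming roughly 100 to 150, with some efficiency lost to survey weighting, the interval will be fairly wide, though usually narrow enough to detect a doubling.

I expect your model to show an adjusted hazard ratio near two for the frailest versus the least frail tertile, with a 95% interval of very roughly 1.1 to 3.6. The middle tertile will probably lie between them and may not differ significantly from the lowest. That would support the index carrying prognostic information beyond your covariates, without establishing that frailty causes the deaths.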